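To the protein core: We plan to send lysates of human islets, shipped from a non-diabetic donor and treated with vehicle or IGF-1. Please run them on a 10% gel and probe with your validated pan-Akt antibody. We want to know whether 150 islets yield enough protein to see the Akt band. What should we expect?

Thanks for the request. Cells tested after extensive handling can have altered signalling, just as harsh ribosome-stalling drugs can weaken the associations they were meant to preserve, probably through stress. Transported islets sometimes resist IGF-1, partly through mTOR/S6K1 feedback. Labs disagree on this, so anyone needing a phospho-Akt control should check IGF-1 with and without the mTOR-damping agent MSDC-0160.

That problem only misleads when the answer depends on Akt becoming phosphorylated. Your antibody recognises Akt in either state, so resistance could be present without changing your answer. Expect a band near 60 kDa, similar in both lanes, if the yield is sufficient. Lyse cold with protease inhibitors and send the samples as planned.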